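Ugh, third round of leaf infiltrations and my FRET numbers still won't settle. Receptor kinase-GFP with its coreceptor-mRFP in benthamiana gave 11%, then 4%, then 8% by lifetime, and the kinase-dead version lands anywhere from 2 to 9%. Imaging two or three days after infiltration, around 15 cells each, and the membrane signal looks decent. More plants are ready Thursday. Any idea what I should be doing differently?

My best bet is that the amount of coreceptor-mRFP varies between cells and leaves. FRET depends on how much acceptor each donor sees, and mixing days two and three adds to that. Before Thursday, plot your existing lifetimes against red intensity wherever settings matched. If the rounds fall along one curve, you have your explanation.

These are the causes I'd tackle, likeliest first.

1. Acceptor expression is varying. Use fresh cultures, starting at OD600 0.1 for donor, 0.3 for acceptor and 0.1 for p19, with 150 µM acetosyringone. Image at a fixed time, say 48 hours, and compare constructs at matched red intensity.
2. The donor reference is shifting. A 0.1 ns change is about four percentage points of FRET, which is much of your spread, so see whether your donor-only values moved between rounds. Put both pairs and both donor-only controls in separate patches on the same leaf, and calculate efficiency within each leaf.
3. Autofluorescence is getting in. Chlorophyll's short lifetime mimics FRET, and the giveaway is that dim cells read shorter even without acceptor. Collect at about 500 to 530 nm, select membrane away from chloroplasts, and avoid the syringe wound.
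4. The active pair is stressing the tissue. If patches yellow or collapse by day four or five, image earlier, around 36 to 40 hours, or use an inducible promoter. This wouldn't explain the kinase-dead scatter.

On Thursday, use equivalent leaves on four plants of the same age, rotate the patch positions, and measure about ten cells per patch. Pool the membrane pixels into one decay per cell, aiming for at least 50,000 photons, and treat the plant as your replicate. Cut each disc just before imaging. If association depends on a known ligand, add a saturating dose for a fixed time alongside a mock, since resting association may be weak.

If it still wanders, put both fusions on one T-DNA, such as a 2in1 FRET vector. Kinase-dead receptors often still bind their coreceptors, so the two may settle at the same value.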